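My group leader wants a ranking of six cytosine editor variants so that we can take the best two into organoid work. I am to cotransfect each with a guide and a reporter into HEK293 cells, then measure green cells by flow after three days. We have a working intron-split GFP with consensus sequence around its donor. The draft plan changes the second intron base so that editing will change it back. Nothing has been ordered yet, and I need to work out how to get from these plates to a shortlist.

The ranking depends on unedited reporter being dark, and I do not expect this draft to be. With consensus flanks, a single donor substitution leaves a substantial green population, possibly close to the parent's. U1 probably still pairs, and abundant plasmid makes up for imperfect splicing. All six editors could look alike, and I might end up choosing on transfection differences.

So I will fix the sensor first. After confirming the last exon base and intron positions three to six, I will leave those flanks alone and change both donor bases. The second position will be the editable cytosine. Repairing it leaves only the first position wrong, which should be tolerated. I do not need to recover the canonical donor.

Next I will clone several such double mutants and the single mutant each should become, checking that a guide puts the target within the editors' windows. These go into our cells without editor, beside the parent and with a transfection marker. I will proceed only with a pair whose off state matches background and whose on state is strong. The rule has support from just one intron in two cell lines, so I cannot skip this.

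Then I will run all six variants at equal doses in independent transfections. Each run will include the cloned on state, sensor alone, and guide with nickase or nuclease alone. All but the on state should stay dark among these controls.

With identical gates on marker-positive cells, each score is the percent green with editor divided by the percent green for the cloned on state. I will compare intensity too. If the leaders bunch near the ceiling, I will repeat with less editor.

Finally, I will sequence the edited reporters and clone and test any bystander products. A variant that also edits the neighboring exon could destroy GFP and look falsely inactive. The best two will then need confirming at our actual genomic target, since this ranking describes an overexpressed plasmid.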